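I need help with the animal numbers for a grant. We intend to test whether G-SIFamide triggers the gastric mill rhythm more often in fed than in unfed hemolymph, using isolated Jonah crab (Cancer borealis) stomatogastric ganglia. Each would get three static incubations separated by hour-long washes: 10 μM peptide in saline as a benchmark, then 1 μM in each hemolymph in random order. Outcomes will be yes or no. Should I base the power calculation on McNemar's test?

Base it on independent proportions, because each ganglion can supply only one of those three outcomes. Any of your incubations largely prevents the peptide from triggering the rhythm again. After the benchmark, expect responses in unfed hemolymph at about a tenth of their usual rate. A paired calculation would promise power that these suppressed ganglia cannot deliver.

1. Plan randomized fed and unfed groups, with a third group if you need the benchmark.
2. Choose the smallest difference in response probability worth detecting, taking any baseline estimate from first strong exposures only.
3. Calculate the group size for Fisher's exact test at your chosen power and significance level, then add donors and an allowance for failed dissections.
4. Define a positive as long inferior cardiac bursts with pyloric interruptions and coordinated lateral gastric, anterior median and dorsal gastric activity.

Do not budget for reusing ganglia whose pyloric rhythm still accelerates, since suppressed ganglia do that too. On limited evidence, even 2–6 hours of washing fails to restore the response. Request one ganglion per strong exposure.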